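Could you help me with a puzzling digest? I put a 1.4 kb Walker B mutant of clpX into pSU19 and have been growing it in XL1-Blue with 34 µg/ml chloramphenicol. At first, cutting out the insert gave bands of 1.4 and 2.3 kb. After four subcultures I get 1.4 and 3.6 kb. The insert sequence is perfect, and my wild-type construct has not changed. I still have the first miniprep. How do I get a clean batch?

Retransform that first miniprep, and use about 10 µg/ml chloramphenicol in every plate and broth. Check that untransformed cells fail to grow, raising the dose only if they do grow.

Your backbone has gained 1.3 kb, which is the length of IS10, and XL1-Blue supplies that element from Tn10. It can land between the cat promoter and start codon, where it probably improves resistance in cells struggling with an insert. Repeating the work at 34, or even 25 µg/ml, could select it again. Your insert reads never reach this region, and the wild type offers no reassurance because one substitution can make a construct susceptible.

To confirm, amplify across the cat promoter in the enlarged plasmid and sequence the product. Look for IS10 between 9 bp direct repeats, roughly 50 bp before the start codon.

Keep passages few, and accept only batches showing the 2.3 kb backbone without the 3.6 kb band. Evidence for the lower dose is limited, so run each batch beside your original DNA.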